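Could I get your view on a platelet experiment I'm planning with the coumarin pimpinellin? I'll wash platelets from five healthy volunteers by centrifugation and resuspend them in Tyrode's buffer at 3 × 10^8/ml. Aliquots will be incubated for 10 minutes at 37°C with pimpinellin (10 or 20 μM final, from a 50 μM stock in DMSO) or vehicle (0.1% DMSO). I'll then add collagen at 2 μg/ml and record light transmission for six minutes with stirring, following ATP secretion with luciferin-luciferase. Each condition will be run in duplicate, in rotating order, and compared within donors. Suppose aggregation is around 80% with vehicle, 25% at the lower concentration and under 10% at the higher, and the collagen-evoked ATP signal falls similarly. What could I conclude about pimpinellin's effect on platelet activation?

Let's follow what actually enters the cuvette. Getting 10 μM from a 50 μM stock takes a fivefold dilution, so we have 20% DMSO. At 20 μM we have 40%, against 0.1% in our vehicle control.

Could that explain the whole result? DMSO starts inhibiting platelets at roughly 1%, and at these levels it causes severe osmotic stress and membrane damage. It would also impair luciferase, so the falling ATP signal gives us no independent confirmation. Because solvent rises with dose, we would even get a reproducible dose response. The coumarin might itself affect the luminescence, but that is minor by comparison and wouldn't explain lost aggregation.

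As written, then, we could conclude nothing about pimpinellin, because DMSO alone should largely abolish both responses. We should first check whether the stock is really 50 mM. If so, we would have only 0.02% and 0.04% DMSO, and the result would support inhibition of collagen-induced activation. Otherwise, we make 10 and 20 mM stocks and dilute each 1:1000, giving 0.1% DMSO throughout. An ATP standard with and without compound, and an LDH leakage check, would then let us read the same pattern as reduced aggregation and secretion in intact platelets.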